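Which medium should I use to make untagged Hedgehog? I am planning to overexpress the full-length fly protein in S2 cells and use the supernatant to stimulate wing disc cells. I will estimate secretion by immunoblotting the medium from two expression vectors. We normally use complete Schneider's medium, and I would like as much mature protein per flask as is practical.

Use your Schneider's medium with cholesterol concentrate added at 4 µL of 250× stock per mL. Hedgehog consumes cholesterol when it cleaves itself into the mature form. For overexpressed full-length Hedgehog-luciferase in S2 cells, ordinary medium limits that reaction, and supplementing increases both cleavage and secretion. The gain has not been established for untagged protein, but the supplement is cheap enough to use anyway. Keep it present from the start of expression until harvest, including after any medium change, and give the cultures for both vectors an identical dose.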